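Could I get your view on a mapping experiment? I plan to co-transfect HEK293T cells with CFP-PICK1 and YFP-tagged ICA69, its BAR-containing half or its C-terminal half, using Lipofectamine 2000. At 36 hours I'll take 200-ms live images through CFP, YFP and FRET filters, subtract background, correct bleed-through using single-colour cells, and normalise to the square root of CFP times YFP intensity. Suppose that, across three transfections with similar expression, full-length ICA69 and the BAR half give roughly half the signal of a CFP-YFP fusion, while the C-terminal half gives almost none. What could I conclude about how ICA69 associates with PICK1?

FRET needs the fluorophores within roughly 10 nm, so half the signal of a covalent fusion is substantial for two separate proteins, especially with background and bleed-through removed.

My first question is whether overexpression alone could give that, since CFP and YFP can dimerise weakly or simply meet by chance. Their affinity is roughly 100 µM, though, well above typical expression levels. More tellingly, your C-terminal half carries the same YFP, at similar expression, alongside the same CFP-PICK1, and gives almost nothing. If sticky tags or random encounters were generating the signal, that pair should show it too. The FRET therefore depends on which part of ICA69 is attached.

Next, the BAR half performs about as well as the whole protein, so removing the C-terminal half costs little in this assay. That makes structural sense, because PICK1 also has a BAR domain, and these domains normally dimerise. I wouldn't translate half the fusion signal into half the molecules bound, since the value also depends on fluorophore distance and orientation.

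You could conclude that ICA69 associates closely with PICK1 in living HEK293T cells, and that its BAR-containing half is sufficient for this, consistent with a BAR-domain heterodimer. The C-terminal half is dispensable and shows no detectable association on its own.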